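If a tagged protein turns up in the right place, is it working normally? Put three HA tags on the end of the human ion channel TRPM2, and it arrives at the cell surface as usual. Yet it barely answers hydrogen peroxide, probably because the tags upset a neighbouring domain needed for opening.

Now put GFP on Bgs1, which builds the dividing wall of fission yeast. It still builds walls, but mutants with poorly anchored division rings become healthier, possibly because the enzyme is more stable or active. One tag harms and the other helps, and both alter function behind a normal appearance.

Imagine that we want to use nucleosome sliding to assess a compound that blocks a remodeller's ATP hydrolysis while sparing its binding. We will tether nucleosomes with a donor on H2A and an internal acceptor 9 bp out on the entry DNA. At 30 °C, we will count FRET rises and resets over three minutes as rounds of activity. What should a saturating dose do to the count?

These nucleosomes may assemble perfectly, just as the channel reaches the surface, but their dye must then move into the place where DNA grips histone. Our two examples can't tell us the direction of its effect. As it happens, such a dye can hinder sliding, probably by crowding, so our rounds of activity may be failed attempts. Labs differ on this, and we must check.

There is also a separate fact to know. Binding without ATP can raise FRET about halfway, with resets just as frequent. So the count might hardly fall, and we could discard a good inhibitor.

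Before dosing, compare entry-labelled, exit-labelled and unlabelled nucleosomes in matched native-gel sliding reactions. Record enzyme-only and non-hydrolysable analogue traces to learn what zero hydrolysis looks like. If the entry label reduces the fraction shifted, judge the compound by productive steps of an exit-side dye, with a long entry linker, measured against those same controls.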